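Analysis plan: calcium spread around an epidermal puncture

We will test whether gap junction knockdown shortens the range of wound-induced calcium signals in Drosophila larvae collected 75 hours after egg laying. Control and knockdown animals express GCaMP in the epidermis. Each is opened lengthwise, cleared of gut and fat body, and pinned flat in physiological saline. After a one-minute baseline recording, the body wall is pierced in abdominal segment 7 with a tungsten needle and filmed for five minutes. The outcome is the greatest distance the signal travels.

Punctures will be made in saline, as is usual for fillets. An aqueous bath causes trouble when a closed, pressurized larva of this age is pierced and must recover, because gut and fat body can burst through the hole. That is the reason for wounding whole larvae under mineral oil. These preparations are already open and their viscera have been removed, so there is no pressure to release and nothing to expel. Saline also supplies the ions the exposed tissue needs.

Bath composition, temperature and needle size will be held constant, and genotypes will be alternated within each session. Sham recordings, in which the needle approaches without contact, will show the activity caused by dissection and fluid movement.

After motion correction and background subtraction, each cell's response will be calculated as (F − F0)/F0, where F0 is its mean baseline fluorescence. An analyst blind to genotype will apply one preset threshold and measure the distance from the wound edge to the farthest responding cell. Each larva will contribute one value, and genotypes will be compared with adjustment for session and wound diameter.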